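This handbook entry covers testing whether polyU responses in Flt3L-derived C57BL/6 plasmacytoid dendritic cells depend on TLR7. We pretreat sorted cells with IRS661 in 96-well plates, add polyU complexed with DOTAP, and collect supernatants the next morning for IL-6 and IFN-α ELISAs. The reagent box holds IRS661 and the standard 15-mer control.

Replace the 15-mer with an IRS661 scramble, and validate it. Limited evidence shows that the 15-mer can stimulate pDCs, exaggerating apparent inhibition.

1. Match length, composition, backbone and concentration (1 µM), removing the inhibitory motif, so only sequence differs.
2. Test vehicle, scramble and IRS661 with medium, DOTAP and complexed polyU, because agonist-free wells expose stimulation.
3. Measure both cytokines throughout, because polyU-driven IFN-α can look normal while IL-6 rises.
4. Require baseline secretion without polyU and vehicle-level responses with it, because scrambles can also stimulate or inhibit.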